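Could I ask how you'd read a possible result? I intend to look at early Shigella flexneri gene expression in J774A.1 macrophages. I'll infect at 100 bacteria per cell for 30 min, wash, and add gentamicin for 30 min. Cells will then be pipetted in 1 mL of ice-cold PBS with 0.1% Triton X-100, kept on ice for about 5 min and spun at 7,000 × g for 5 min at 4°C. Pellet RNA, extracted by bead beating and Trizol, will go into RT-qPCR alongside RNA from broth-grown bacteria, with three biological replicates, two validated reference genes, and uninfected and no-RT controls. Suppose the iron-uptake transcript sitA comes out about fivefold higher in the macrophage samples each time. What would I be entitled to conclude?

The obvious reading is that sitA is induced during early infection, as you'd expect if the bacteria have less available iron and Fur repression eases.

What could undo that? Only the macrophage samples go through Triton and a spin before the RNA is protected, so I'd ask whether harvesting could create the difference. It would need substantial new transcription, or very unequal decay of sitA and both references, in about ten minutes near 0–4°C. Both processes are greatly slowed at that temperature, and 0.1% Triton lyses macrophages while leaving Shigella largely intact. Nor does it supply an obvious iron-starvation signal. A reproducible fivefold rise is very unlikely to arise there. Your uninfected and no-RT controls cover host amplification and genomic DNA.

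So the straightforward reading holds. You can conclude that sitA mRNA is about fivefold more abundant, relative to your references, in bacteria recovered from macrophages an hour into infection than in broth-grown bacteria, consistent with lower iron availability under your infection conditions.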